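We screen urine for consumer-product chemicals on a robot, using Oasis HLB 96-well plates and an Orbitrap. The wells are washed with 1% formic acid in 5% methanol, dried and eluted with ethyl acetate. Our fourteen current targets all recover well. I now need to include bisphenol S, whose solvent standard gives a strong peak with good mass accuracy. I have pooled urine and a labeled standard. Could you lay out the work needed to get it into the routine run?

A strong solvent peak arises without the compound ever touching the plate, and good recoveries for other targets reflect only their own behavior on it. With your wash and eluent, HLB can lose most of the bisphenol S while the rest of a panel looks perfect. Bond Elut Plexa can do far better for it, yet far worse for some polar neutrals, so settle the sorbent first.

1. Run HLB beside Plexa with all fifteen targets in pooled urine. Give each sorbent blank wells, three wells spiked before extraction and three whose extracts are spiked afterwards.
2. For every target, calculate percent recovery as 100 × area spiked before / area spiked after. If the pool already contains bisphenol S, follow the labeled form. Suspect interference if a result is well over 100%.
3. Collect the load effluent, the wash and a second elution with methanol or ammoniated methanol in separate plates. Analyte in either of the first two was poorly retained. Analyte in the third was left behind by ethyl acetate.
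4. Correct a large loss with a different sorbent or eluent. If nothing suits all fifteen, choose for those needing the lowest limits and give each poor performer its own labeled standard.
5. Strengthen the wash by five percentage points of methanol at a time, keeping the last strength at which nothing drops. Watch weak bases especially.
6. Test precision at a low concentration. In both dilute and concentrated urines, divide the area spiked after extraction by the solvent standard area to get the matrix factor. Choose spike levels from fractional recovery × matrix factor, since high resolution does not prevent ion suppression.

The evidence for these sorbent differences is limited and does not cover methanolic or basic eluents, so let your own plates decide.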